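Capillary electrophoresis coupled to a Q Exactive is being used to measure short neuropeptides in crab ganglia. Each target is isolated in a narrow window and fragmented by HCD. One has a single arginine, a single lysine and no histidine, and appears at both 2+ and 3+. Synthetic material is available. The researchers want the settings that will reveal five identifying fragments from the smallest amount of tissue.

Five fragments are detectable only when the fifth strongest clears the noise. The quantity to maximize is therefore S(E), the absolute intensity of that fragment at normalized collision energy E. Only fragments of three or more residues count, and precursor-derived ions are excluded.

S rises as the precursor breaks and falls as its fragments break again. The peak's position thus depends on how easily cleavage begins.

Cleavage is helped by protons that Arg, Lys and His do not hold. Charge minus the count of those residues is zero for this 2+ ion and one for the 3+. The latter can therefore cleave at several bonds at low energy, making five fragments abundant together. Nothing in S forces its peak into the twenties. It can lie in the mid-teens, half the usual 30 and about ten below the 2+ peak.

Those numbers are Exploris 480 guides, and the gap has little evidence behind it. Measure S locally by infusion for both charges, from 4 to 42 in steps of 2, averaging five randomly ordered scans per setting. Choose the maximum, confirming that S drops on either side.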